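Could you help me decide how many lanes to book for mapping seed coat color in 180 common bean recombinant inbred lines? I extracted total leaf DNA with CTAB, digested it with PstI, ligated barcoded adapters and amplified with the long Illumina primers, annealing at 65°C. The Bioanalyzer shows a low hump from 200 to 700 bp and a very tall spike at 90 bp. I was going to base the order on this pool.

Rebuild the pool before booking lanes. That spike resembles primer dimer but probably comes from mitochondrial DNA, apparently through partial primer annealing. It competes during PCR, so cleanup alone cannot restore library yield.

Resuspend ground leaf in buffer containing 0.5% Triton X-100, spin at 200 g for 10 minutes and extract the nuclear pellet. Amplify the new libraries for about 24 cycles of 95°C and 72°C, 20 seconds each. Confirm that the spike shrinks before size selection, then budget lanes from usable reads per line in a pilot run.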